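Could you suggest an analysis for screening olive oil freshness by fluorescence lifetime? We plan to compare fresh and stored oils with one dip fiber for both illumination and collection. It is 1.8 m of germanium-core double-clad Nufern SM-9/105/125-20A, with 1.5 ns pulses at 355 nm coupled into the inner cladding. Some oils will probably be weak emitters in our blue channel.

Expect two pulses, with the fiber's own fluorescence first and the oil's second. If the first arises mainly at the input end, their spacing should match your 18 ns round trip. Averaging both makes weak oils look falsely short-lived, and filters cannot separate overlapping spectra.

Check that a saline blank, at working power, stays unsaturated and finishes before your weakest oil's pulse begins. Then discard everything before the valley. Lifetime is the remaining pulse's mean arrival time minus the instrument response's, counting transit. Compare your oils on that value.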